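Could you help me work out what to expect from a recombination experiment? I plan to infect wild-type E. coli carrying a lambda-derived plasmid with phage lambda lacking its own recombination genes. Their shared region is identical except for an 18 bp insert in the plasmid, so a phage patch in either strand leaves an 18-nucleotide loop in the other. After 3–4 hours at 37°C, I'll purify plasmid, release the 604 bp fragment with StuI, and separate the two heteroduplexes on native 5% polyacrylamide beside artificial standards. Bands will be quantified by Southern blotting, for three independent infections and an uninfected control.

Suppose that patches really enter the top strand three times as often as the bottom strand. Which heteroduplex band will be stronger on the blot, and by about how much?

The stronger band should be the heteroduplex with a phage-derived top strand and the 18-nucleotide loop in its bottom strand, by about threefold.

The phage lacks the insert, so a patch in the top strand leaves the bottom strand's insert with nothing to pair with. A bottom-strand patch gives the reciprocal molecule, with the loop on top. Your artificial standards will tell you which band is which.

For repair to distort that ratio, cells would have to remove a substantial share of these loops and favour one over its complement. Wild-type E. coli has active mismatch repair, but MutS acts on base mismatches and loops of up to about four nucleotides, and an 18-nucleotide loop is well outside that range. A large loop can be removed along with a nearby repairable mismatch, but your sequences are otherwise identical, so there is none to trigger this. Plasmid replication will resolve some heteroduplexes into homoduplexes, but it removes both kinds, lowering the yield without an expected change in their ratio.

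Expect the two bands to be faint beside the parental 604 bp fragment, to run more slowly than it, and to be absent from the uninfected control. With exposures in the linear range, roughly 75% of the heteroduplex signal should lie in the bottom-loop band and 25% in the top-loop band, with some scatter among the three infections.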